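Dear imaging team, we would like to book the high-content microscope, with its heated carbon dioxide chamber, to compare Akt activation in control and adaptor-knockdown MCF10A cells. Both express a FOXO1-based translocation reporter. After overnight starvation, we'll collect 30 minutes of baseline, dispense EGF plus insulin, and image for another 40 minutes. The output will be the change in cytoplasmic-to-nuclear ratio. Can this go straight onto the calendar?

Dear colleagues, our first concern with live plates is usually temperature and pH drift, which the chamber will control. What catches our attention is that you stop watching very soon after a stimulus that sets off several cascades. During that period, a reporter named for one kinase can be moved by other inputs, and its position doesn't reveal which was responsible.

For you, this means that knockdown cells could export the reporter even with little Akt activity. You would overestimate their remaining Akt response, and might dismiss an adaptor that matters.

In starved MCF10A cells receiving EGF plus insulin, Akt specificity sets in only after roughly an hour. Before then, the ratio rises temporarily even when Akt is blocked, probably because of other kinases. All your stimulated frames fall in that period.

Please book seven hours, keep the baseline, and take per-cell medians from 90 to 360 minutes after dispensing. For both lines, reserve wells for no stimulus, and for stimulus after vehicle, MK2206 or ipatasertib. Each inhibitor trace should show a hump and then lie near or below the unstimulated trace. Confirm that both have settled before the window begins.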